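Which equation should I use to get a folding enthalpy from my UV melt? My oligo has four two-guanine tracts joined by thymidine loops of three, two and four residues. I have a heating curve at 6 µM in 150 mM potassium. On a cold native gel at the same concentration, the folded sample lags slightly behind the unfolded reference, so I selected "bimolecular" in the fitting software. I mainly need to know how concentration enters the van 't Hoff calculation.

Concentration enters only if strands associate, and your gel has not shown that. Loop topology changes mobility enough for a two-tetrad monomer to lag behind its unfolded form, among multistranded species. Choosing the wrong model distorts the enthalpy even when the fit looks good. Your loops suggest a slow monomeric chair, although support for that rule is thin, so settle the count first.

Start with annealed material kept cold for roughly two weeks. If your unfolded reference is in lithium, allow for it running a little fast. Record both heating and cooling at 295 nm, at 6 µM and 0.2°C per minute. Hysteresis suggests multiple strands and also rules out an equilibrium fit. Its absence favours one strand without being decisive.

Next, examine the imino protons by NMR. Eight peaks could mean a monomer or a symmetric dimer, so read the shifts. Several beyond 12.0 ppm indicate a two-tetrad monomer, whereas multimers have no more than about two above 11.7 ppm. Exchange into D2O, which erases the monomer signals immediately but leaves some multimer signals the next morning.

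Then cut DNA and potassium tenfold in separate samples. Monomer peaks grow relative to the others. The dimer-to-monomer ratio is the association constant times the free monomer concentration, so finding dimer at several hundred micromolar does not make your 6 µM melt bimolecular.

Now convert the reversible curve to folded fraction f using its two baselines. For one strand, K = f/(1 − f). For two identical strands at total strand concentration C, K = f/[2C(1 − f)²]. Plot ln K against 1/T, with T in kelvin, and multiply the slope by −R to obtain the folding enthalpy. Both expressions assume two states, so neither suits a substantial mixture of folded forms. Report the evidence for your choice alongside the value.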